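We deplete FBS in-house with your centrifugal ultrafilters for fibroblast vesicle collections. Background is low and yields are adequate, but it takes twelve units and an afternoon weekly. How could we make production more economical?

I'd first use less depleted serum, since your method works. Expand the fibroblasts in ordinary FBS, wash twice with PBS, and use depleted medium only for the 24 to 48 hour collection. If you currently collect in 10%, dropping to 2 to 5% would cut twelve units to roughly three to six. However, 100 kDa filters remove most serum protein, so growth and yield may fall while viability looks normal.

Many fibroblasts also tolerate 24 hours without serum. Compare both options with your current conditions, checking cell counts, viability, particles per cell and your usual functional readout, with medium blanks.

PEG precipitation is cheaper and can remove about as many particles while sparing more protein. Add 25 mL of 50% w/v PEG 6000 per 100 mL FBS, leave overnight at 4°C, spin at 1,500 g for 30 minutes and sterile-filter the supernatant. Trial it at 5% with a PEG-only control, since residual PEG's effects on vesicles are uncertain.

To save afternoons, deplete monthly and freeze aliquots at −20°C. If you have an ultracentrifuge, spinning 20% FBS at 100,000 g for 18 hours is cheap, though it usually leaves more background. Tangential flow filtration pays off at larger volumes, while commercial depleted FBS makes sense when labour is your main cost.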